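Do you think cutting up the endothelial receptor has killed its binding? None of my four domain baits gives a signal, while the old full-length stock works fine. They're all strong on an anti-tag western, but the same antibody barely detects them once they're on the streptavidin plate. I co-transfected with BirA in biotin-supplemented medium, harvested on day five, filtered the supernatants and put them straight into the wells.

Probably not. Your baits aren't being captured, most likely because free biotin from the medium is filling the streptavidin sites, so their binding hasn't been tested yet.

1. Remove the free biotin first. Dialyse the supernatants against at least 100 volumes of PBS or HBS at 4 °C, with four or five changes over one to two days, using a cutoff well below your smallest bait. For a same-day answer, pass an aliquot through two successive desalting spin columns. You can confirm the cause by diluting your full-length stock in the supplemented medium, which should abolish its capture.

2. If capture stays poor, check biotinylation, which an anti-tag western doesn't report. Probe a blot with streptavidin-HRP, alongside the old stock. If the bands are weak, check that the acceptor peptide is present and in frame and that your BirA is the secreted form, then retransfect or biotinylate with purified BirA.

Before repeating the binding assay, titrate each bait on the plate with the anti-tag antibody and use a dilution that saturates the wells. If the domains then capture as well as full-length but still don't bind, make overlapping pairs of domains, since the site or the fold may depend on a neighbour. If your receptor is a homodimer, test all four baits by surface plasmon resonance before making pairs, as an isolated domain can sometimes bind on a chip despite being negative on plates.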